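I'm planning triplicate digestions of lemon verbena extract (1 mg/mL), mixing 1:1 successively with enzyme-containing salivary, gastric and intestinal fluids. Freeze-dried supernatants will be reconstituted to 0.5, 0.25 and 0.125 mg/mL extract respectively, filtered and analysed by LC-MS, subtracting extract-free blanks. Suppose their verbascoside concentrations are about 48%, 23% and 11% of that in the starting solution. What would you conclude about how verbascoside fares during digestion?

Each 1:1 addition halves the verbascoside concentration before any chemistry occurs. Freeze-drying could undo that dilution, but reconstitution to 0.5, 0.25 and 0.125 mg/mL of original extract preserves it. A completely stable, fully recovered compound would therefore read 50%, 25% and 12.5% of the starting concentration. Dividing the observed 48%, 23% and 11% by those values gives recoveries of 96%, 92% and 88%.

The remaining shortfall has several possible destinations. Verbascoside is a caffeoyl ester with catechol groups, so it can isomerize to isoverbascoside, hydrolyze or oxidize, particularly at intestinal pH. Some could also bind digestive proteins and leave with the pellet, fail to redissolve after drying, or remain on the filter. Together, however, these routes account for only about 12% of the starting material, and the measurements cannot separate chemical conversion from handling loss.

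At the detector, salts and bile components could suppress or enhance ionization, which subtraction of an extract-free blank does not correct. That could readily explain a difference of around ten percent. Concealing extensive degradation would require roughly twofold or greater enhancement that happened to bring the result close to the dilution prediction, which is unlikely. Spiking blank digests before and after workup would distinguish handling losses from matrix effects if the small deficit matters.

Verbascoside is therefore largely stable and remains in the soluble fraction under these conditions, with about 96% recovered after the salivary phase, 92% after the gastric phase and 88% after the intestinal phase. The apparent fall to 11% is almost entirely dilution and should not be reported as 89% degradation.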